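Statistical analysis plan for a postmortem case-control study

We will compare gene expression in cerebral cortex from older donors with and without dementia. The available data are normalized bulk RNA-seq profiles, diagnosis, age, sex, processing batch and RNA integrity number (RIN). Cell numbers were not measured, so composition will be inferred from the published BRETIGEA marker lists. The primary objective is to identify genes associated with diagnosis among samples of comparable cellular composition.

The primary model, fitted to expression without prior covariate correction, will be:

`~ diagnosis + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`

Cell terms will be BRETIGEA SVD scores. The database's sixth type, oligodendrocyte progenitors (OPCs), is deliberately absent. Its markers share little signal in aged cortex, so including every available type would add a covariate that changes with the genes selected. How much that would distort the results is unknown.

Two checks will confirm this choice before diagnosis is tested. We will report the median Pearson correlation between pairs of the top 100 markers for all six types, anticipating roughly 0.1 for OPCs and 0.4–0.8 elsewhere. These expectations are not formal thresholds. We will also generate 100 sets of estimates from randomly sampled markers (50 of the top 500 per type, but 25 of the top 250 for OPCs) and report correlations between sets.

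Weak marker agreement combined with poor repeatability will exclude any type. OPCs will be restored if both checks support them. Results without cell terms will be reported alongside the primary analysis.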